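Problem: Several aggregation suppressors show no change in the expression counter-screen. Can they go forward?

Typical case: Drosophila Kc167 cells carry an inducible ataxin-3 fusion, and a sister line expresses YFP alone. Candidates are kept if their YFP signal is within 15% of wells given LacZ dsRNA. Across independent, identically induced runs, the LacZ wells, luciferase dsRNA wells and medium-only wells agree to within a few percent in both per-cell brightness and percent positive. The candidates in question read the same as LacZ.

Answer: Yes. Apply the filter as planned and take them forward.

Matching a control dsRNA is misleading when that dsRNA dims the reporter itself, which can happen through a short match to a host transcript. Candidates that reduce expression equally then look harmless. If the control retains a fraction c of the neutral signal, a tolerance t admits true losses of up to 1 − c(1 − t). The sign of a faulty reagent is that it reads below both untreated cells and an unrelated dsRNA.

Your plates already contain both comparisons. LacZ agrees with medium alone and with luciferase dsRNA well inside your tolerance, including in per-cell brightness, where partial losses would show. Thus c is essentially 1, and your 15% cutoff means what it says. You need no correction, replacement control or extra plate.

Action: Divide each candidate's signal by the LacZ mean on its plate, and keep ratios from 0.85 to 1.15. Then carry on with the usual confirmation, using a non-overlapping dsRNA for each gene.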